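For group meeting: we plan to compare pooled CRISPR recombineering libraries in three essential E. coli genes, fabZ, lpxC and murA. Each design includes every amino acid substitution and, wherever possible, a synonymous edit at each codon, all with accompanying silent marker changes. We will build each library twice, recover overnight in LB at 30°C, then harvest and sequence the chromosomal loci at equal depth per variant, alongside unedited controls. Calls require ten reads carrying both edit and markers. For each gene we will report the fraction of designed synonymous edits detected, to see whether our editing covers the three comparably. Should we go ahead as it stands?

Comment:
The obvious worry for us is that all three genes are essential, so damaging edits will dwindle during overnight recovery. If we were scoring all substitutions, a less tolerant protein would look like a poorly edited gene. But we are scoring synonymous edits, which leave the protein intact and should mostly survive. Losing damaged cells can raise the survivors' share of reads somewhat, though any unedited cells dampen that effect, and it cannot supply an edit we never made.

We should ask whether silent really means harmless here. Changes near a start codon can alter translation, and fabZ and lpxC sit in operons where coding sequence may also influence a neighbour. Both enzymes affect the balance between phospholipid and lipid A synthesis, so expression matters. Still, such effects should involve a small minority of positions, and are unlikely to shift a fraction calculated across well over a hundred codons by much.

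Could the measurement itself favour one gene? Since murA is nearly three times the length of fabZ, equal total reads would penalise it, but we are matching depth per variant. Methionine and tryptophan have no synonyms, and counting only designed edits already keeps them out of the denominator. Differences in guide activity or distance from a cut site will affect recovery, but those belong to the editing coverage we want to measure.

That leaves false calls from PCR or sequencing. A lone synonymous change could easily be an error, whereas ten reads carrying both the intended edit and its markers are much harder to produce accidentally. Our unedited controls will reveal that background, and the two independent builds will show whether a gap between genes exceeds the variation from transformation bottlenecks.

We can be fairly confident that this readout answers the question we have put to it, namely whether editing covers the three genes comparably. Our recommendation to the meeting is to build the libraries as planned.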